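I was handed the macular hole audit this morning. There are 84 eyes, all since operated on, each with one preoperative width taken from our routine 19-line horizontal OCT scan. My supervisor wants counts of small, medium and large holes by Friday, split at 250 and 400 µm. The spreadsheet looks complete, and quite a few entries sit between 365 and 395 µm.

These numbers came from slicing horizontally through holes that are often oval. What I need is the narrowest gap along the widest meridian, and about three times in four that meridian points elsewhere. My entries are therefore approximate lower bounds, and that cluster is probably large.

I'll keep each raw width and scan mode, add 45 to 50 µm to assign a probable group, and present both sets of counts. The offset isn't well established across devices, so I'll look for eyes that also had radial scans and average the radial-minus-horizontal differences.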